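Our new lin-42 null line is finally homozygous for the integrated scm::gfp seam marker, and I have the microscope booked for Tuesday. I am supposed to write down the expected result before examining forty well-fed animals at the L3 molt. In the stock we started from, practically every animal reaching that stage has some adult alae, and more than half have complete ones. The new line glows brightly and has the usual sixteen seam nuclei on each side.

The scm::gfp array changes my prediction. This multicopy reporter can nearly eliminate early alae in lin-42 nulls while leaving seam counts normal, so I expect few or none of the forty to have them. That estimate rests on a single allele, and I will check it by scoring the unmarked parent alongside, identically reared and staged. Using DIC, I will record absent, partial and complete alae, then compare the any-alae and complete-alae fractions by Fisher's exact test. If they differ, the parent supplies our penetrance and the green line supplies cell counts.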